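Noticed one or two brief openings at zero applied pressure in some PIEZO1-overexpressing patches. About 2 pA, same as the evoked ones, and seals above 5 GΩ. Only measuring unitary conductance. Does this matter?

No, it doesn't matter for unitary conductance. These are very likely PIEZO1 openings, given the matching amplitude. A sealed patch carries resting tension even at zero applied pressure, and with overexpression an occasional opening is expected. That affects how often the channel opens, rather than the current through it, so keep the patches.

For the measurement itself, I'd do the following:

1. Use just enough suction to give isolated openings, and measure only those with a flat top. At 1 kHz filtering, that means events longer than about 1 ms, since very brief ones read low. Spontaneous openings can be included if they pass the same test.
2. Collect a few dozen openings at each of four or five voltages, for example from minus 40 to minus 120 mV, and get amplitudes from Gaussian fits to histograms of short stretches around them.
3. Take the slope of current against voltage for each patch, then average across patches. If you are cell-attached, a high potassium bath brings the resting potential near zero, so you know the voltage across the patch.

Keep the pipette solution constant and report its divalents, since calcium and magnesium lower the conductance. If openings ever become frequent enough to overlap, check the pressure clamp's zero, or apply about 5 mmHg of positive pressure between steps to relax the patch.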